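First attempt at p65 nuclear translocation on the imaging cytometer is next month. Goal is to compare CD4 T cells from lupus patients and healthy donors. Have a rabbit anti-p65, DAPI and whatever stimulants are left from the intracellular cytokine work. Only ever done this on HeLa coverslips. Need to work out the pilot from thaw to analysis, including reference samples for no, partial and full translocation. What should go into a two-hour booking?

Use the booking for about eight samples from one healthy donor plus single-color controls, all stained beforehand. The aim is to prove you can resolve translocation, since T cells have only a thin rim of cytoplasm compared with HeLa.

Thaw PBMCs with DNase, rest for two hours, and apply a fixable viability dye. Use 1 to 2 million cells per tube at 37°C, without brefeldin or monensin:

- For no translocation, run vehicle in duplicate.
- For full translocation, use 50 ng/mL PMA plus 1 µg/mL ionomycin for 15 and 30 minutes.
- For partial translocation, try 20 ng/mL TNF for 15 minutes, and PMA at 0.5 and 5 ng/mL for 30. Simply omitting ionomycin is unreliable, since full-dose PMA can be near maximal.
- For background, include a tube without primary antibody.

Fix directly in 2 to 4% formaldehyde for 10 minutes, permeabilize with 0.1% Triton X-100, and block. Stain for p65, followed by a cross-adsorbed Alexa Fluor 488 secondary, titrating on a conventional cytometer beforehand. Include fixation-compatible CD3, CD4 and CD8 antibodies. PMA lowers CD4, so you may need to gate CD3-positive, CD8-negative cells. Resuspend in 50 µL with about 0.5 µg/mL DAPI, since dilute samples eat up the booking.

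Allow 20 minutes for setup, 70 for samples, 20 for compensation controls with brightfield and scatter off, and 10 for cleaning. Use 60x if available, avoid saturated pixels, and collect about 3,000 focused, single CD4 cells per tube.

Analyze p65/DAPI similarity over a nuclear mask, reporting the median and the percentage above a vehicle-based threshold. If separation is poor, inspect the masks and images first. Your HeLa protocol with TNF is a useful check on the antibody.

For the study, thaw patients and controls together with a reference donor, and record treatment, especially steroids. Keep each donor's baseline and the partial stimulus, and consider CD3/CD28 crosslinking, because PMA bypasses the proximal TCR signaling that is altered in lupus.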